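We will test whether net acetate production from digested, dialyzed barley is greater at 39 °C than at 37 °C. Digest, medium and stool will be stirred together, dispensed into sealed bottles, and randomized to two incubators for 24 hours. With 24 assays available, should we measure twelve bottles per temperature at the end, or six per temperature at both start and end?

Evaporation from the warmer bottles is no concern, as they are sealed. The feature to examine is that a final total stands in for what one process made, so material from any other source gets counted too. Food digests can bring acetate through dialysis, making one food seem more productive than another merely because it started higher.

This barley may well carry some. However, every bottle comes from one mixture, so both groups inherit the same amount, and it cancels from their difference. It cannot change which temperature wins, and the first design gives more replication.

1. Dispense and randomize 24 bottles as planned.
2. Assay each once, at 24 hours.
3. Report the difference between the means, with its confidence interval, as the effect of temperature on net production.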